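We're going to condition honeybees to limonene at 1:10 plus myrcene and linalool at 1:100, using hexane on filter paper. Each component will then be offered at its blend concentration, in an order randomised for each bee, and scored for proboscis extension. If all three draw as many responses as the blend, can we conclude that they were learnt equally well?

Test order is the usual objection, but your randomisation keeps it from favouring any odorant.

I'd look harder at using a yes/no answer to a strong stimulus as a measure of degree. Once everything clears the threshold, you can't see by how much. Membrane biologists face this when weakly and strongly raft-associated proteins both resist cold detergent, and separate only under somewhat warmer, more demanding conditions.

Your training concentrations are the equivalent of the cold extraction. A strong puff probably triggers extension even from a weak memory, so limonene could be much better learnt and still tie with the others. You could conclude only that each component is sufficient to elicit the response at that strength.

To expose unequal learning, also test all three at 1:1000, tenfold below your weakest training concentration, before the stronger puffs. First establish in other bees that each odorant can be learnt and discriminated at that dilution, or poor detection could pass for poor memory. The evidence for 1:1000 is narrow, so pilot it. If limonene has the advantage, it should go on matching the blend while the other two fall away.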